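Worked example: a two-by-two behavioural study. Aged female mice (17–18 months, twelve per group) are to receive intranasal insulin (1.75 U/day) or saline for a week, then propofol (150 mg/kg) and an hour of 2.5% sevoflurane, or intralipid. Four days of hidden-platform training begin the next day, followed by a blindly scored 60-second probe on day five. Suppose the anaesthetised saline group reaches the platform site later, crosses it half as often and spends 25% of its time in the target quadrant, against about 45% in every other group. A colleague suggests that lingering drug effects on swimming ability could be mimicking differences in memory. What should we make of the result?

Your colleague's concern applies unevenly to the three measures. A slow swimmer will arrive later and cross the platform site less often even if it remembers the location perfectly. Quadrant time, however, is a proportion, and a slow mouse that knows where to go should still concentrate its search there. Your affected group sits at 25%, which is chance.

To explain that, a motor problem would have to be severe enough to leave mice floating or barely leaving the release area, and halving crossings through speed alone would require roughly halving speed. Neither is likely five days after propofol and sevoflurane, whose sedative effects wear off within hours, even allowing for age. Some grogginess on the first training day is conceivable, but three more training days follow. Insulin is also an unlikely motor confound, since the insulin-only mice perform like controls. Swim speed and floating time from the existing tracks will provide an easy confirmation.

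I would read this as an anaesthesia-induced impairment of spatial learning or memory that insulin pretreatment prevented, supported statistically by the anaesthesia-by-insulin interaction. Because anaesthesia preceded training, the probe alone cannot separate poorer learning from poorer retention, so look at the acquisition curves for that distinction.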